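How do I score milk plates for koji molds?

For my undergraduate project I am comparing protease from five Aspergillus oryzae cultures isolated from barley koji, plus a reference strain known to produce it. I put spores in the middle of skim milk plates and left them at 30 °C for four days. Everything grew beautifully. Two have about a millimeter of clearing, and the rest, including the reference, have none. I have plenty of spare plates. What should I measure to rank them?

Set up a fresh batch and let the halos develop in the fridge before you measure anything. Your blank-looking reference is the clue: its cleared agar is probably underneath the colony. Koji mold can advance as fast as its halo does, so the quickest growers tend to look worst. Looking sooner is not a dependable fix, because there may be hardly any enzyme yet. Refrigeration holds the fungus still while the protease it has already released creeps outward and digests the milk.

1. Make replicate plates with the same volume of the same medium. Skip nitrate, as it can erase faint halos. Keep one plate uninoculated.
2. Count your conidia and spot about 1,000 per plate.
3. Incubate for three days at 30 °C, then draw around each colony on the dish base and photograph it.
4. Wrap the plates against drying and leave them at 4 °C for seven days. This is the step that matters most.
5. On the tenth day, measure across the colony (C) and across the whole cleared circle (H). Report both and the halo width, (H − C)/2.

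Milk plates can be read directly. Casein plates need a final flood with 0.4 M trichloroacetic acid, which is corrosive, to precipitate the undigested protein.

The timing is a starting point with little evidence behind it, so make your first batch a rehearsal and take photos through the cold week. You want colonies that stay inside the ink, a visible ring around the reference, and a blank that stays cloudy. Cut the warm period if you run short of bare agar, then use identical timing for all six. A culture that continues spreading in the fridge cannot be scored this way.

Finally, keep your ranking coarse. No ring does not prove no protease, and the order on chilled agar may differ from that on barley. Back up important differences with supernatant assays at the pH and temperature you care about.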